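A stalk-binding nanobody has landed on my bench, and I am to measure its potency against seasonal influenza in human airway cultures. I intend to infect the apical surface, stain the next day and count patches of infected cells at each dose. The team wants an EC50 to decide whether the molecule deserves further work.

Most people would premix nanobody and virus, infect, and rinse everything off. Yet patches require spread, and rinsing removes nanobody that could act then. On MDCK-SIAT1 cells, washout raises the focus EC50 of at least one stalk antibody about 3- to 17-fold against some seasonal viruses. For a nanobody in airway tissue, that is my reason to check. I'll premix in two parallel series, restoring apical nanobody after rinsing in only one. We'll judge the molecule on continuous exposure, reported as inhibition of infection and spread together, with the washout value alongside.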